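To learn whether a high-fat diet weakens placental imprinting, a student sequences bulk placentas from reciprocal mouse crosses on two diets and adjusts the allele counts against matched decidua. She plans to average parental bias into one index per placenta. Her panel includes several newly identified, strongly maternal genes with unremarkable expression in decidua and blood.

What could shift her index without altering imprinting? Diet could change how many maternal cells adhere at the invasion boundary, or what they express.

Why would her adjustment miss this? Those cells enter the placental sample but are swamped in bulk decidua. Their specialized genes therefore show no enrichment and stay maternally biased in both crosses.

How should she build the index? She should use validated imprinted genes, locate the new transcripts spatially, and add a candidate only after demonstrating its bias in trophoblast of confirmed fetal genotype.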